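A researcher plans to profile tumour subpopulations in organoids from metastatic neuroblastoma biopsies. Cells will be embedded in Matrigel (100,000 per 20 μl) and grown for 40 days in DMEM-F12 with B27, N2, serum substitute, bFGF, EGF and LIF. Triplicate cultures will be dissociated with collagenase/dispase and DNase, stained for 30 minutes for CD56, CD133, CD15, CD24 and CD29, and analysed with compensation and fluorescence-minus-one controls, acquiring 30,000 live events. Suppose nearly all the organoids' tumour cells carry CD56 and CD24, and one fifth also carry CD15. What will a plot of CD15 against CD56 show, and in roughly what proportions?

The plot depends on what remains on the cells after dissociation, so the step to weigh is the digestion. Dispase can trim surface proteins, including CD56, whereas CD15 is a carbohydrate carried on both lipids and proteins. Severe CD56 loss would make the double-positive cells appear positive for CD15 alone. However, neuroblastoma is usually very bright for CD56, with roughly tens to hundreds of thousands of copies per cell, against the thousand or so needed for detection with a bright fluorophore. A 30-minute stain allows little replacement, but well over 90% would probably have to be removed to turn the population negative. With an ordinary digestion, dimming is likelier than disappearance. Fluorescence-minus-one controls wouldn't reveal that loss, so if CD56 looks weak, compare an aliquot released without enzymes.

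Myeloid cells from the biopsy could also contribute CD15. Granulocytes survive for only days, though, and 40 days in medium without myeloid growth factors should leave far too few to rival a fifth of the tumour cells.

Expect two main groups, both CD56-positive: about 80% CD15-negative and about 20% CD15-positive. If nearly all of the 30,000 live events are tumour cells, that is roughly 24,000 and 6,000 events. With CD56 on the horizontal axis, they will occupy the lower right and upper right quadrants, possibly joined by a continuous spread of CD15 intensity. Both CD56-negative quadrants should be nearly empty.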